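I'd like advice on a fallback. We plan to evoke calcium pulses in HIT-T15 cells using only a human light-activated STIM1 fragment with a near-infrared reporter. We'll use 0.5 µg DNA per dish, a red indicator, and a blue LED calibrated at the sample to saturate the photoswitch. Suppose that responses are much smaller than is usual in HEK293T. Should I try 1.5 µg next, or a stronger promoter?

Most people would blame insufficient light, but your calibration rules that out.

Both of your fallbacks increase the supply of an activator while leaving its target to the cell. That helps only while the activator is what's lacking. Once the target becomes limiting, there is little to gain, and no guarantee that the excess is harmless.

For you the target is endogenous Orai, and either change would move more cells into the range where they respond badly. You might then decide that the line is unresponsive even at maximum dose.

The particular fact to know about HIT-T15 is that dim cells outperform bright ones with this actuator, which its near-uniform success in HEK293T would never tell you. The actuator-to-channel ratio is probably at fault. Interference with scarce channels and activity in the dark are both untested explanations.

So first plot each cell's (F − F0)/F0, about 100 seconds into stimulation, against its reporter signal. Include the faintest positives and the failures, and plot resting calcium as well. If responses fall with brightness, go below 0.5 µg, or express human Orai1 from the same transcript, which makes expression level matter much less. For faster pulses, use the Drosophila actuator with Drosophila Orai and start reading near 15 seconds. Keep that pair's dose modest because its dark activity grows with expression, and don't mix human and fly components, which fail together.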